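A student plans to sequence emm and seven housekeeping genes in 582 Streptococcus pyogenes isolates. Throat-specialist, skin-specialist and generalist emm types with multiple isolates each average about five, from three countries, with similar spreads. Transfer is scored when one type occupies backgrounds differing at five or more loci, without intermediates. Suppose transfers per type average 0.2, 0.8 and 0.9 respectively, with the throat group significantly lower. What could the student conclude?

An emm gene arriving in a new streptococcus is scored only if its recipient survives host immunity, transmits and leaves descendants that are sampled. By comparison, the bacterium's hours on a swab, growth on agar and time in a freezer are very unlikely to replace emm or five housekeeping alleles. The sequenced genotype therefore represents the one in the patient.

Uneven sampling could inflate a group's score, since each additional isolate or country offers another chance to find a distant background. However, the groups match in both averages and spreads, leaving little room for the roughly fourfold difference observed.

A lineage might also keep its emm gene while replacing housekeeping alleles one at a time, mimicking transfer if the intermediates were missed. That requires at least five loci to change, whereas one emm replacement suffices, so it probably explains only a minority of events.

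The student can reasonably conclude that throat-specialist emm types have become established in unrelated backgrounds less often than skin-specialist or generalist types, which look similar to each other. This supports less successful horizontal transfer of throat-type emm genes. The counts are relative measures of surviving transfers and do not distinguish fewer opportunities for exchange from poorer survival of recombinants.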